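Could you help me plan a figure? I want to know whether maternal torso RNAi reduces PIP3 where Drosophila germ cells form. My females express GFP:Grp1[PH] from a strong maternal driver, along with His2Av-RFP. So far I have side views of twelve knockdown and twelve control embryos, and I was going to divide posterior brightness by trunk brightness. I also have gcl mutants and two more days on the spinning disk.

Measure membrane-to-cytoplasm ratios in individual pole buds, in movies aligned on cycle 10 metaphase. Abundant sensor can remain at the poles and even spread without Torso, so your side views could hide or reverse a decrease. Binding to other lipids is one untested explanation. Alignment matters because GCL already degrades Torso in normal buds, leaving a small difference that you could miss just 150 seconds before metaphase.

Glue embryos posterior end down. At 60×, collect 20 µm stacks in 1 µm steps every 30 seconds, covering metaphase and the preceding 300 seconds. Segment buds and nuclei in 3D. Cytoplasm is the eroded bud minus its nucleus. Membrane is the dilated bud minus the eroded bud, keeping pixels above 105% of mean perinuclear cytoplasm. Divide the raw means and average buds within each embryo.

Plot every frame, but commit beforehand to a Mann–Whitney test on embryos at metaphase. Include gcl mutants as a high control, vary the threshold, and check geometry with a membrane marker. The timing rests on limited evidence, so confirm it in your stocks.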